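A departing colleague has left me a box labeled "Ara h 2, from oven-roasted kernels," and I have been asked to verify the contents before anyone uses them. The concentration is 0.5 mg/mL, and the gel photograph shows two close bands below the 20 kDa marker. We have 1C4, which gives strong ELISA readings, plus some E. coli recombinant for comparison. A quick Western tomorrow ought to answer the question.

The choice that matters most is my loading buffer. Those ELISA readings tempt me to keep the disulfides intact, yet on a membrane 1C4 can be blind to this natural material until they are broken. My recombinant would still light up, and I would wrongly declare the box mislabeled. For each lane, I will combine three parts sample with one part 4× SDS buffer holding 300 mM DTT, heat for ten minutes at 95 °C, and load 2 µg. If the reduced doublet reacts at roughly 17 kDa, the label is supported.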